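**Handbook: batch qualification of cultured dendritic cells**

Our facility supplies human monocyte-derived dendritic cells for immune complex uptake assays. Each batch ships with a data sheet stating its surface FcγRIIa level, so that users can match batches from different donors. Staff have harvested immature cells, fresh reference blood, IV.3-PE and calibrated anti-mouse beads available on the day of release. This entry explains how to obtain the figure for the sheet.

Most people would start by saturating the cells with IV.3 alone. However, these cells can also express FcγRIIb, which saturating IV.3 binds, so the sheet could overstate FcγRIIa by a different amount for each batch.

1. Hold washed cells on ice with azide to keep surface receptors stable.
2. Apply Fc block to limit Fc-mediated binding, after confirming that it preserves detection. It will not prevent the cross-reactivity.
3. Treat every measurement tube, in every batch, with unlabeled 2B6 N297Q at 10 µg/mL for about 15 minutes. This shields FcγRIIb with an antibody whose own Fc binds poorly.
4. Add saturating IV.3 without washing, so the shield remains. Wash cold after about 20 minutes.
5. Calibrate with beads stained at the same concentration, using a log-log fit, and subtract converted fluorescence-minus-one background. Record binding sites, since one antibody may engage two receptors.
6. Test cultures and reference blood with and without 2B6, because the effect has not been consistent between laboratories. Expect near-background B cells and steady monocytes, and raise the dose if B cells remain stained.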